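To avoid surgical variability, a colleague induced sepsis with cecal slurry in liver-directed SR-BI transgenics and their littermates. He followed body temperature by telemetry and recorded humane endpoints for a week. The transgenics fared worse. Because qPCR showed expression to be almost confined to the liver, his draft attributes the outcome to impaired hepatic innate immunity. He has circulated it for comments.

Survival in septic mice reflects adrenal output as well as immunity, and mouse adrenals depend on HDL cholesterol. A liver rich in SR-BI can leave them almost without reserves before infection begins. Neither telemetry nor qPCR examines this, so the conclusion is premature.

He should rerun the experiment with four arms, giving steroids or vehicle to each genotype. A starting regimen is 1.6 mg/kg 6α-methylprednisolone plus 40 µg/kg fludrocortisone acetate, delivered subcutaneously at induction in 20 mL/kg saline with 3% dimethyl sulfoxide, then at half doses daily for four days. Its support is limited and comes from surgical sepsis, so he should pilot it with slurry.

Rescue means that treated transgenics outlive vehicle transgenics. Merely matching treated littermates is insufficient, because steroids may make those littermates worse.

He also needs cortical Oil Red O measurements at rest and at 24 hours, plus septic corticosterone in both genotypes. Deficits in both would tie any rescue to adrenal insufficiency, whereas normal values would suggest a direct anti-inflammatory effect.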